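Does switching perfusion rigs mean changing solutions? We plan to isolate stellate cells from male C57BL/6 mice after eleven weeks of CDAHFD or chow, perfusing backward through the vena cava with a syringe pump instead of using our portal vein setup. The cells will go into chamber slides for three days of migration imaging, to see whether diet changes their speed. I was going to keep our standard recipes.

The diet is the reason to change them. Without antibiotics, CDAHFD stellate preparations consistently carry bacteria, even where identical sterile handling keeps chow cells clean. This comes from one facility, and whether the gut or the procedure supplies the bacteria is unsettled, so don't count on a different pump to prevent it.

Leave the EGTA solution alone. To reduce contamination, supplement every later buffer with 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin. Do this for both diets from your first animal, and inspect the slides daily.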